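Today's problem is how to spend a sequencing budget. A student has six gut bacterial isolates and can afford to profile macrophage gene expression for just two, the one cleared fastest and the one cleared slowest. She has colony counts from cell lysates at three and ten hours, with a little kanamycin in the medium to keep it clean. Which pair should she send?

Each colony on her plates comes from a bacterium that survived two things, the macrophage and whatever antibiotic the macrophage swallowed. These cells constantly take in fluid by pinocytosis. Given seven hours, a kanamycin concentration that does almost nothing in a tube can depress the numbers inside them, and sensitive isolates lose the most. If she simply picks the extremes, she may spend her budget looking for an immune explanation for drug susceptibility.

So she needs a new ranking, with the antibiotic gone during the long incubation. That is the change that matters most.

First, she follows the killing of each isolate in her culture medium and chooses the lowest dose that eliminates all six in one to two hours. She infects for an hour at roughly one bacterium per cell, washes three times, and applies that dose for two hours. Next she rinses each well of her 24-well plate three times with 1 ml of warm, drug-free medium, and lyses and plates her baseline wells. The others get 500 µl of warm complete medium without antibiotics. Yes, that means leaving out the penicillin and streptomycin too. Around hour ten, she inspects the monolayers, washes, lyses and plates.

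Won't stragglers grow outside the cells? They might, so she plates supernatant after the rinses, along the way and just before lysis. Those counts, per well, must stay small beside the lysate counts. Otherwise she improves the kill and washes, changes the medium periodically, or finishes earlier.

Percentage uptake is 100 times baseline over inoculum. Survival is final over baseline, and that is what she ranks.

How wrong was her first ranking? We can't say in advance, and the evidence is particularly thin for bacteria that stay in phagosomes. Running wells with and without the low dose will tell her. She should choose her pair from the drug-free wells.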